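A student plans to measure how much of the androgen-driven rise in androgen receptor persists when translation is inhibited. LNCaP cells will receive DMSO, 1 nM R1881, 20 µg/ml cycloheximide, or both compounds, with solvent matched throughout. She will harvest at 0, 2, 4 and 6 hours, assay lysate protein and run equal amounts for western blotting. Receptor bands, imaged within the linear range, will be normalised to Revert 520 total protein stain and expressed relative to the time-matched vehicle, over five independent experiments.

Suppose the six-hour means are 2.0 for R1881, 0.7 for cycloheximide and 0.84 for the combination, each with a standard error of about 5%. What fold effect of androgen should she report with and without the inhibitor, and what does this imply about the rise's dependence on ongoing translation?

Let's start by giving each androgen treatment its proper comparator. Without inhibitor, we divide 2.0 by 1.0. With inhibitor, the baseline has fallen, so we divide 0.84 by 0.7 and get 1.2.

Now we ask what else the treatments do. Cycloheximide stops synthesis of the proteins that Revert stains, so could our reference shrink? Bulk protein turns over slowly and LNCaP cells grow slowly, so we might expect roughly 10 to 15% less protein per cell than in vehicle at six hours. That would slightly inflate both cycloheximide values, but it cancels in their ratio. To disguise a true doubling as 1.2, R1881 would have to raise total protein by about two thirds while translation was blocked, which is implausible. The solvent is matched, and lysis and staining are shared, so these offer no comparable bias.

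R1881 also stabilises the receptor it binds. Could the whole rise be slower degradation, with cycloheximide merely cutting off the supply of receptor to protect? Assuming first-order decay, a fall to 0.7 gives a half-life of roughly 12 hours, so steady-state synthesis supplies about 36% of the pool in six hours. Even perfect stabilisation would then give only about 1.36-fold. The slowing implied by 0.84 would give about 1.17-fold. Stabilisation can contribute, but it falls well short of doubling unless cycloheximide greatly understates normal turnover.

We should therefore report 2.0 ± 0.1-fold without cycloheximide and about 1.2 ± 0.08-fold with it, taking the final errors from the ratios within each experiment. The relative rise drops from 100% to 20%, so about a fifth persists on that scale, or 14% if we compare absolute increments in vehicle units. Most of the rise requires ongoing translation, and the small remainder is compatible with stabilisation of existing receptor. This does not by itself show that androgen acts directly on translation of the receptor's mRNA.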